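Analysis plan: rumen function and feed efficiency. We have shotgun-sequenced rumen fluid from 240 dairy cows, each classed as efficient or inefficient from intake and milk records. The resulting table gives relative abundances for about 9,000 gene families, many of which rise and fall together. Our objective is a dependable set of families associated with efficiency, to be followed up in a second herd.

We will make ten train/test splits and fit 20 random forests per training set, each with its own seed and validation subset. Their normalized Gini importances will be averaged and sorted. Families above the knee, the point farthest below the line joining the curve's ends, will be retained and refitted for up to five rounds. Each round's report will give median AUC and the families selected in ten, at least eight, and any splits.

We specify averaged Gini because one missed cutoff removes a family from the unanimous list. SHAP tends to select less consistently and can empty that list at similar accuracy. Since findings differ between laboratories, the analyst must compare both metrics' selection frequencies on identical splits.

If the best-AUC round leaves very few families, we will inspect earlier rounds, because easily separated classes let pruning discard informative features without lowering accuracy.

Acceptance requires a good classifier, test AUC near the unselected model's, and a unanimous list that levels off as splits accumulate. Choosing the round makes test AUC optimistic, so the second herd will provide confirmation.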